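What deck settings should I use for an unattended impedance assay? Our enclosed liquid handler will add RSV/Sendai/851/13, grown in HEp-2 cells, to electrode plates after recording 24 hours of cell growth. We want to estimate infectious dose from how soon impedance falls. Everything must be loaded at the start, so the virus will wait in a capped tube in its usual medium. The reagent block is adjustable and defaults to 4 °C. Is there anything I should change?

This isolate loses essentially all its infectivity during a day in suspension at 4 °C, so change the block to 20 °C, which largely preserves it.

Your impedance drop depends on infection, and infection depends on prefusion F refolding to fuse the viral and cell membranes. In this virus, cold causes F to lose that conformation irreversibly. The virions still attach and are taken up, but they fail to fuse. With the default setting, expect traces resembling uninfected wells, which you could easily blame on the dispenser. Checking total F would mislead you further, because it stays constant while more than half of the prefusion signal disappears.

Set up the run and monitor the inoculum this way.

1. Load the virus last, with a spare aliquot beside it in the 20 °C block.
2. At dispensing time, retrieve the spare and thaw a matching untreated aliquot.
3. Place triplicate 2 µL spots of each on two pieces of nitrocellulose, and dry them.
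4. Block for 1 hour at room temperature in 4% skim milk, and rinse with 1% milk.
5. Incubate one piece with AM22 (1:500), which recognizes only prefusion F. Incubate the other with palivizumab (1:1000), which reports total F.
6. Apply HRP anti-human IgG (1:5000), and read by chemiluminescence.
7. Compute AM22/(AM22 + palivizumab) for each sample, and express the held value relative to the untreated one.
8. Titrate both aliquots, because a substantial prefusion signal can remain on virus that no longer infects.

Expect most of the titer to survive, along with some decline in prefusion signal. That decline is smaller than at 4 °C, although dot blots give only a rough measure of the advantage.

Move any reagents that need chilling to a separate position, and save the program with the virus block at 20 °C for the full 24 hours.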